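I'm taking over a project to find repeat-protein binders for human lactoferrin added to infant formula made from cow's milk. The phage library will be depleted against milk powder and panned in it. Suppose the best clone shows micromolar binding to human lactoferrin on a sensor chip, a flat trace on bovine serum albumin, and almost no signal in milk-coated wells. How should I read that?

Most people would point to the flat albumin trace, add that milk binders were already subtracted, and call the clone specific. But cow's milk has its own lactoferrin, and albumin tells me nothing about that. Subtraction is incomplete, and low milk background isn't a proven guide.

I know that lysozyme binders on an oligomer-prone scaffold can survive milk depletion yet bind immobilised, calcium-depleted α-lactalbumin about as tightly as lysozyme. Whether my repeat proteins do likewise with bovine lactoferrin needs checking.

My priority is therefore purified bovine lactoferrin resembling the formula's in iron loading and processing. I'll put it beside human lactoferrin and albumin on the chip, inject each lead at 0.078–10 µM, and compare affinities. The unselected scaffold goes over too, up to 10 µM.

I'll follow with competition on human lactoferrin wells, using lactoferrin-free blocker and subsaturating binder premixed with buffer, target, albumin or native bovine lactoferrin up to about 100 µM. If only target competes, that supports selectivity. Until then, I'll record the clone simply as a lactoferrin binder.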